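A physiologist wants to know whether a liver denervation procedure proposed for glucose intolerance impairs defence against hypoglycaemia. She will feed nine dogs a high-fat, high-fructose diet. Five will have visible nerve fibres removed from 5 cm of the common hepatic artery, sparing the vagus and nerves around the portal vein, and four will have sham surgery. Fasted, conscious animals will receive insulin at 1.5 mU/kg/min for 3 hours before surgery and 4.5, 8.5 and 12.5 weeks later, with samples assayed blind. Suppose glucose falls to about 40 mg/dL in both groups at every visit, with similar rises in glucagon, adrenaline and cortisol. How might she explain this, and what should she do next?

Hypoglycaemia is detected by the brain, portal vein sensors and pancreatic islets. The operation leaves this sensing largely intact, along with the adrenal nerve supply. Glucagon and adrenaline reach the liver through the blood and drive glucose production without needing its sympathetic nerves, so similar hormone rises and glucose nadirs make sense.

Could surviving or regrown fibres be hiding an impairment? Substantial regrowth is unlikely by 4.5 weeks, and there is no early deficit that later fades. Surviving fibres would matter if she were claiming that the liver needs no nerves, but she is testing a deliberately selective operation, and any input it leaves is part of its outcome.

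She can conclude that the procedure preserved defence against this hypoglycaemic challenge for three months, although nine dogs cannot exclude a small effect. Next she should test whether it improves glucose tolerance in these animals, recording the extent of denervation from liver noradrenaline at the end, and then move to longer follow-up.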